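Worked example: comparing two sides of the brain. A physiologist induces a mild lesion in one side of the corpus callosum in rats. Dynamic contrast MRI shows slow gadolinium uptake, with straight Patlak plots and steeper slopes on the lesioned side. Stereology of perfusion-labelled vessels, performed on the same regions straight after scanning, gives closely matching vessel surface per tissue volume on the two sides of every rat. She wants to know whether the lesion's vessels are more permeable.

A Patlak slope approximates permeability times vessel surface, so comparing slopes can mislead when regions differ in how much vessel wall they contain. When surface is unknown, one reports plasma volume and presents regional contrasts with and without it as a covariate. Even that needs care. Laboratories disagree about the direction of plasma volume changes in lesions and their rims, so it must be checked locally. Sparse, wide vessels also hold more plasma per unit wall, allowing adjustment to conceal a real leak.

Here, however, perfused surface was measured directly and is the same on both sides. It cancels from the ratio of slopes, leaving the ratio of permeabilities. The ordinary comparison is therefore the right one, and no plasma volume covariate is needed.

Subtract the intact side's slope from the lesioned side's slope in each rat. Check that the differences are roughly normal, apply a paired t test, and report the mean difference with its 95% confidence interval. An interval wholly above zero supports greater permeability in the lesion.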